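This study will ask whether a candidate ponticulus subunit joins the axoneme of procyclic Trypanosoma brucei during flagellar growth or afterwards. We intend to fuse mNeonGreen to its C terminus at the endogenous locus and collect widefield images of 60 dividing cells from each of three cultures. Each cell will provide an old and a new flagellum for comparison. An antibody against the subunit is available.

The main comparison will be between two fusions, because the planned line alone could conceal late addition. Two related ponticulus subunits are enriched in the old flagellum when tagged N-terminally in this life stage, and C-terminal tagging disrupts the enrichment even at the endogenous locus. Loss of the native 3′ UTR may be responsible, or the tag may disturb contacts that normally delay incorporation.

1. We will inspect TrypTag for existing images, then make separate N-terminal and C-terminal lines. The N-terminal line will retain the native 3′ UTR.

2. Both lines will carry mNeonGreen. A slower fluorophore such as the original mScarlet can make an early protein appear late at either terminus, producing agreement that is misleading.

3. We will stain DNA and image cells with two kinetoplasts and one nucleus, avoiding saturation. The posterior flagellum will be scored as new.

4. For each flagellum, we will subtract local background from the summed signal and divide by the traced length. The ratio R is the new flagellum's value divided by the old flagellum's value in the same cell.

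5. We will plot R against new flagellum length for each line and culture, comparing constructs at similar lengths.

6. If R stays near one in both lines, we will infer entry during growth, bearing in mind that protein inside a flagellum need not be assembled. If R is well below one in both, we will infer late addition.

7. If the curves disagree, neither will be preferred automatically, since an N-terminal tag could alter timing too. We will stain untagged cells with the antibody and repeat the measurement.

We will assign a native incorporation time only when the two fusions agree or the untagged cells resolve their difference.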